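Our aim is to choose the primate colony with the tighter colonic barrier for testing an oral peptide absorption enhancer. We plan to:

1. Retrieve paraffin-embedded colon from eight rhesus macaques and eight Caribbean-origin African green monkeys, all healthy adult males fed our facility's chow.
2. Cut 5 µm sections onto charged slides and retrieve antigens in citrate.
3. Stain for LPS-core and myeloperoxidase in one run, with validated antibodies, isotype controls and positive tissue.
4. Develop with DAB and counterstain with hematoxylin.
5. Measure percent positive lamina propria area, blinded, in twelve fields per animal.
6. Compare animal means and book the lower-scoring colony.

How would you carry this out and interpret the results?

Your choice depends on whether less staining means a less permeable epithelium when the animals belong to different species. Matching sex, health and diet removes several confounders, and one staining run with validated antibodies and controls makes technical failure a minor concern. LPS is bacterial, so its epitope does not depend on host protein sequence.

However, the LPS in the lamina propria reflects how much detectable material is in the lumen, how readily it crosses, and how quickly it is cleared. Common LPS-core antibodies mainly recognize E. coli and related organisms, and can miss much of the LPS from dominant anaerobes. Rhesus macaques and green monkeys can retain different flora on identical chow, and their macrophages may clear LPS differently. A colony could therefore score lower while being equally leaky or leakier. Isotype controls and positive tissue would not reveal this.

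Myeloperoxidase does not resolve the ambiguity, because it mainly reports neutrophil recruitment, which depends on the same microbial exposure and on each species' inflammatory response. The stains could agree for reasons unrelated to permeability. Moreover, bacterial material can enter through focal damage or cellular uptake, whereas your peptide may depend on tight junctions or membrane permeation. The histology is reasonable for describing local LPS burden and inflammation, but even a clear difference risks pointing you to the wrong colony.

I would make one change and base the booking on direct permeability measurements in fresh colon. Mount biopsies from the same segment in Ussing chambers and measure flux of a peptide-sized tracer, such as 4 kDa FITC-dextran, alongside electrical resistance. Choose the colony with lower flux in viable tissue, treating the staining as supporting information. I am fairly confident that the stains alone cannot rank these barriers, though I cannot predict which colony will prove tighter.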